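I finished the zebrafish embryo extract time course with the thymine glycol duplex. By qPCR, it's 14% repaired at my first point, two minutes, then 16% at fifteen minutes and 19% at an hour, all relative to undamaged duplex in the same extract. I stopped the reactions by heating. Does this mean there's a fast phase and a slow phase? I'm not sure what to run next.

Not yet. My best bet is that most of the 14% is assay background, with little or slow repair on top. Polymerases sometimes bypass thymine glycol, and any lesion-free molecules in your stock also score as repaired. The rise from 14% to 19% is only about 0.4 cycles, which could be variation between reactions.

The deciding experiment is a true zero. I'd run these together, with three independent reactions each:

1. Add stop solution to the extract before adding the duplex, then process it normally. A reading near 14% means there's no fast phase to explain. If it's much lower, something really happens early.

2. Measure damaged and undamaged duplex in buffer alone, with and without Endonuclease III digestion. Signal that disappears on digestion indicates lesion bypass. Whatever survives suggests lesion-free template, incomplete cutting or signal from the opposite strand. If digestion lowers the background, use it on all your purified samples. You can also reduce bypass by using non-proofreading Taq with a primer that covers the lesion and ends one base past it, since Taq extends that end poorly. The best position may vary with sequence, so compare it with your current primer on both duplexes.

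3. Repeat the course at 0, 2, 15, 60 and 120 minutes with a chemical stop, since enzymes can keep working while a tube heats. Use final concentrations of 20 mM EDTA and 0.5% SDS, then 0.2 mg/mL proteinase K for 30 minutes at 50 °C. Purify the DNA, because SDS inhibits PCR.

4. Include heat-inactivated extract at the first and last times. Repair should produce a rise only in active extract.

Before starting, look at the raw Cq values for your undamaged duplex. If they drift later with time, your reference is being degraded, which can inflate apparent repair. An unrelated DNA spike in the stop solution will help separate that from purification losses.

If the zero is low and the jump survives the new stop, sample at 15, 30 and 60 seconds to resolve it. If everything stays flat, check that the reaction has magnesium, dNTPs and ATP with a regenerating system, then follow a labeled damaged strand on a denaturing gel. That reveals incision without completed repair, which your qPCR would miss.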